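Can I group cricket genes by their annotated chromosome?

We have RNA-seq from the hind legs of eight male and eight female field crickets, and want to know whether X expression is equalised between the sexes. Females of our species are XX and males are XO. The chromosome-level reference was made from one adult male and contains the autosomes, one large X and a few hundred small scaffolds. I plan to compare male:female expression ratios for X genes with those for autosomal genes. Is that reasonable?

Most people would start by splitting the genes according to the annotation, and for your crickets that is the right choice.

A male reference deserves a second thought in species that have a Y. Pieces of that chromosome can end up within other scaffolds, where their genes pass for strongly male-biased X or autosomal genes. In such species, you would first map DNA from each sex and look for stretches that females lack. Your males are XO, so no Y exists to cause this error, and you need no extra sequencing to rule it out.

Go ahead with your plan. Remove genes with very low counts, normalise the libraries, and estimate log2(male/female) for each gene. Leave out the unplaced scaffolds, since their linkage is unknown. Then subtract the autosomal median from the X median.

A difference near zero indicates that expression is equalised in legs. A difference near −1 is what you would expect if expression simply followed copy number, and a value in between suggests partial compensation.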